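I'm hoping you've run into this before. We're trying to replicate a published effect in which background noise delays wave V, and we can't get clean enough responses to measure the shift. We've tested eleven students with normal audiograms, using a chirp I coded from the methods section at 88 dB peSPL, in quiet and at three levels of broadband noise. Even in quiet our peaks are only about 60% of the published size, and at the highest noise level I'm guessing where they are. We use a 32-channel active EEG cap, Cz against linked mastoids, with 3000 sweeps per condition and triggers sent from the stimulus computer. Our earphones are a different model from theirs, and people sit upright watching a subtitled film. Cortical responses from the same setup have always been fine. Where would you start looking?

I'd start with trigger timing. Jitter of a millisecond leaves cortical responses intact but flattens wave V. Feed the audio into a spare channel at a safe voltage and overlay a few hundred trigger-locked sweeps. If onsets wander by more than about 0.1 ms, trigger from a second sound card channel. If the stimulus artefact is visible in your existing data, you may be able to realign those too.

Next, check for leftover cortical settings. Sample at 10 kHz or more if possible, confirm the online low-pass isn't removing the response, and filter at about 30 to 2000 Hz. Match the paper's filters when comparing amplitudes.

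Then measure the chirp and noise in an ear simulator, because different earphones change the spectrum and effective masking. Confirm that the chirp sweeps upward and has the published duration and spectral slope, since coding it with a constant amplitude makes it bass-heavy. At your level, extra bass can shrink the response from the cochlear base, probably by driving it ahead of the high frequencies. If clicks give normal responses in a volunteer, suspect the chirp.

Muscle noise probably adds to the guesswork, though it wouldn't systematically shrink peaks. Recline people with their necks supported, encourage sleep, and collect 6000 to 8000 sweeps in the noisiest conditions, weighting by inverse variance. Aim for residual noise below about 30 to 40 nV, estimated by subtracting odd and even averages and halving.

If it stays noisy, try passive electrodes from Cz to the earlobes, and estimate shifts by cross-correlating with each listener's quiet response.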